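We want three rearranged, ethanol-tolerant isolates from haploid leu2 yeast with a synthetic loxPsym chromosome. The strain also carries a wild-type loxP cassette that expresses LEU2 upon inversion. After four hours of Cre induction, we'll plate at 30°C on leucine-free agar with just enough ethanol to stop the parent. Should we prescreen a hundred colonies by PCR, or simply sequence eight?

You might fear recombination between the cassette and the synthetic chromosome's sites, but wild-type loxP doesn't recombine with loxPsym.

Your plan does involve growth after a harmful treatment, which can favour untouched cells. Gene-edited cells can dwindle in culture this way, probably because they received the most toxic delivery reagent. On ethanol alone, most colonies can be unrearranged despite a blank uninduced control, probably in part because escaping Cre pays.

That requires escapers to be able to form colonies, however. Your agar lacks leucine, so cells that never flipped the cassette can't grow. Under these conditions, expect strong enrichment for rearrangements, though no guarantee for each colony. Go straight to sequencing eight, which will itself identify the ones to keep.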